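You might watch vortices form as acid and base switch a surfactant on and off in a shallow well, and credit surface tension. Yet the feeds stir the liquid without any surfactant, possibly through buoyancy. Stopping them would hide this, because it removes the delivery along with the ingredient. Now to your proposal.

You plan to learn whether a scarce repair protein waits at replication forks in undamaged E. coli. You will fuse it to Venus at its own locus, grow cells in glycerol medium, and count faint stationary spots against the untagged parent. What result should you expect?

Your parent strain lacks both protein and label, like a well with the feeds stopped. Whatever the label does will be credited to the protein, so you may find an excess even if nothing waits at forks.

Venus alone, weakly expressed, can give apparently immobile spots at fork-like positions in about 30% of cells, while untagged cells give under 1%. Labs differ, so measure this yourself. Keep the feeds running, so to speak: delete the repair protein's coding sequence from the fusion, retaining its promoter and translation signals. Claim fork binding only if the fusion exceeds both that strain and its own score in washed, non-growing stationary-phase cells. Image replisome subunits of known copy number too, to learn how few molecules you could detect.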